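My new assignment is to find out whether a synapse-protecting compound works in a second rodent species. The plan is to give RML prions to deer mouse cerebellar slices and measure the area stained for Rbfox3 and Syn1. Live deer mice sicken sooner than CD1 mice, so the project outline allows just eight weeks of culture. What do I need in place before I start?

First I need a harvest date with damage in it, and the live animals are a poor guide. RML replicates only about a quarter as fast in deer mouse cerebellar slices as in CD1 ones. Even CD1 slices, whose prion load plateaus around day 77, show no detectable marker loss until about day 140. Mine will probably take longer still. At eight weeks, I could be comparing treated and untreated slices that both look intact.

So I will titrate the inoculum and pilot two preparations. Each gets untreated infected slices, slices of the same age given uninfected homogenate, and infected slices given an established anti-prion compound. I will stain on days 84, 112, 140 and 168, weight the replicates towards the later dates, and keep spares for harvests beyond that. A backup batch covers cultures dying midway.

What I am looking for is less stained area in the granule layer of infected slices than in uninfected ones, with rescue by the reference compound. I am dropping the eight-week endpoint and holding our candidate until the pilot supplies a date.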